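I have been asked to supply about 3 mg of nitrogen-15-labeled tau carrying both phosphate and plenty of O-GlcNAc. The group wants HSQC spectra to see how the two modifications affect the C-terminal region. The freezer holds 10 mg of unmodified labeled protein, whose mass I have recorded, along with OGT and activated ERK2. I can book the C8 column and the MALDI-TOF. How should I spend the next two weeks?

The order matters most. I am tempted to start with ERK2, since heavily phosphorylated tau takes up about 1.4 times as much sugar. But OGT would still leave the job incomplete, and I would be stuck with that mixture, because C8 gives no detectable sugar enrichment of phosphorylated tau. The many phosphoforms probably obscure the small retention shift. ERK2 adds about as many phosphates with or without sugar, so it can wait until I have enriched.

1. I will incubate tau at about 0.8 mM with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three full days.

2. After heating at 75°C for 15 minutes and centrifuging, I will run the supernatant on C8, using roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes and taking narrow fractions.

3. For each fraction, I will calculate mean GlcNAc count as (fraction mass − unmodified labeled mass)/203 Da. Once I see that it varies across the peak, I will choose a cutoff that leaves enough protein.

4. I will lyophilize the poor fractions, desalt them into ammonium bicarbonate to remove acid, lyophilize again, and repeat the OGT reaction and separation. The combined rich pools should hold about a third of my input, at around two sugars per molecule, which just meets the request.

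5. Only then will I treat the desalted pool, at 100 µM, with activated ERK2 and Mg-ATP for five hours at 37°C, alongside an unglycosylated control.

6. I will heat, centrifuge, desalt and lyophilize, keeping everything because further enrichment is unlikely.

The additional mass divided by 80 Da will give my phosphate count. For site occupancies, I will use HSQC intensities as modified/(modified + unmodified), summing split peaks. I should warn the group that even the main sugar site will be only a little over half occupied. Full occupancy would require ligation.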